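A fly geneticist would naturally assume that when actin cones sweep normally along a sperm bundle, the sperm are being separated. Yet cones can complete the trip without enclosing each cell in membrane, a failure that electron microscopy reveals.

A parasitologist might equally assume that a fluke stilled by a drug is dead, although viability stains can show it alive days later. In both cases, an easily met criterion is mistaken for a harder one.

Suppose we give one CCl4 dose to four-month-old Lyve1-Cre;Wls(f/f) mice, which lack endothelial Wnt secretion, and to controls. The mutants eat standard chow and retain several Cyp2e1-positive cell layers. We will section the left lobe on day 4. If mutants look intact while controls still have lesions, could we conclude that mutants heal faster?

The starting lesion is inferred from a prerequisite, and prerequisites can be met without the result following. Cyp2e1, which activates CCl4, resembles the travelling cone or still fluke, while necrosis is the harder criterion. Equating them inflates the injury and hence the healing.

The conclusion fails, because these mutants can have normal day 2 ALT/AST and unchanged architecture throughout, despite their staining. Other zonation mutants show reduced or unchanged damage, so each needs measuring. To test healing, use Cdh5-CreERT2, with CCl4 on day 0 and three daily tamoxifen doses afterwards. Compare recovery only after day 2 ALT/AST and early histology match those of identically treated Cre-only controls.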